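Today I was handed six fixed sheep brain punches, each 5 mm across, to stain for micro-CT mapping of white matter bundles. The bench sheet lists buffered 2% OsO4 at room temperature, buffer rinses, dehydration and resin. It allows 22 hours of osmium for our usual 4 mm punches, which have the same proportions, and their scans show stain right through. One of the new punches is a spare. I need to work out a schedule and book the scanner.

The usual move is to scale the time by the square of the depth. Its weakness is that it describes osmium penetration and cannot be trusted for every bath in a recipe. In particular, a separate potassium ferrocyanide bath can draw osmium back out, beginning at the surface. A brief soak can leave a thick block uneven, and a very long one at room temperature can make it fall apart. With that bath, I would need a complete validated protocol or a series of durations judged at edge and core by electron microscopy.

This sheet, though, goes from osmium through rinses to dehydration. There is no ferrocyanide anywhere, so there is no such bath to time. All I am adjusting is osmium penetration, and ordinary scaling is the right tool.

The distance to the centre rises from 2 mm to 2.5 mm. Using t₂ = t₁(x₂/x₁)², with t for time and x for depth, I get 22 × (2.5/2)², or a little over 34 hours. My plan is therefore straightforward.

1. I will start the spare in buffered 2% OsO4 in the fume hood, keeping our normal temperature and ratio of solution to tissue.
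2. I will allow about 35 hours. Starting at 9 pm on Monday means taking it out at 8 am on Wednesday.
3. After rinsing, I will cut it through the middle and look for an unstained centre, since the formula is approximate. If one remains, I will extend the time for the others.
4. If it is dark throughout, the remaining five will get the same incubation, followed by rinsing, dehydration and embedding.
5. I will scan them once the resin has cured and check that the bundles can be followed through the middle.

I can book the scanner for the end of the following week.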